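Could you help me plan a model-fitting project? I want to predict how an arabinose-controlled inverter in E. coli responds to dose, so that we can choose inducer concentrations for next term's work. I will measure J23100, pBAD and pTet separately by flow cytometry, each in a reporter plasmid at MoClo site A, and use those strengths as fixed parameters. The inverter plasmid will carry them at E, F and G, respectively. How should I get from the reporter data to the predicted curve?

Those parameters may not transfer. Changing the four-base scar upstream of a promoter can shift expression more than tenfold, and your layout puts J23100 and pBAD behind their weakest sites. The cause is unconfirmed, but screened spacers work regardless.

Set a target for each promoter, including pTet. Insert 36 random bases between scar and promoter, and screen about two 96-well plates of reporter clones each, testing regulated promoters induced and uninduced with their regulators present. Retest and sequence matches. Take your parameters from these spacer-promoter parts, and measure the assembled inverter before choosing doses.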